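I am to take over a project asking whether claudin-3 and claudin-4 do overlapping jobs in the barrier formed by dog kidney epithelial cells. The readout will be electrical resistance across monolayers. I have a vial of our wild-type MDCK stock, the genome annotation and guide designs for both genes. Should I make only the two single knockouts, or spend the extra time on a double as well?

My only evidence that these cells have both claudins is a genome annotation, which says nothing about what this vial expresses. A wild-type human line can lack a family member, as HAP1 can lack FASTKD2. Some laboratories find that protein in their stocks and others don't, for unknown reasons. I can't assume a similar gap in dog cells, but looking takes days and a misread knockout could cost months.

If claudin-3 were silent, deleting it would remove nothing, and my claudin-4 single would already lack both. The double would match that single, and I might wrongly decide that claudin-3 cannot support the barrier.

So I will start with RT-PCR and immunoblots for both targets and their relatives in our parental stock. Each assay needs a loading or reference control and dog cells known to express the gene. Otherwise, a blank lane might only mean that the antibody misses the canine protein.

If a target is absent, I will first try an expressing stock or introduce the gene. If another relative is absent, I can try restoring it, or report the gap and discuss compensation only among the claudins present.

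After editing, I will blot the family and associated junction proteins beside the parent, because their levels could move either way. A shift might be a quirk of one clone, so I need an independent clone or a rescue before blaming the deletion.

Overlap is then a matter of comparing resistance in parental, single and double knockout monolayers. Singles alone can miss combined effects, or one loss dominating the other. If other junction proteins have shifted, my claim will cover only that measured background.

I will hold the guide order until the expression results are in. If both targets are present, I will make both singles and the double.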